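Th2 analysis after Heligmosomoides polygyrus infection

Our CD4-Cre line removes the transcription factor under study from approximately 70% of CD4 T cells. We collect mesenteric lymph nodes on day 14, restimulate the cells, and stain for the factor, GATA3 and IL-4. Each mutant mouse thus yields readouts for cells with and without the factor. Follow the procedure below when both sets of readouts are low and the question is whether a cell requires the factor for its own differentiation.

1. Compare undeleted cells with cells from separate, equally infected controls. Differentiating Th2 cells rely on IL-4 from one another, so cells that escape Cre can fail along with the deleted majority. If they are impaired, matching phenotypes cannot rule out an intrinsic requirement.
2. Genotype sorted factor-positive cells, because some may have lost one allele or retained protein after deletion.
3. Build mixed chimeras as the deciding experiment. Give irradiated CD45.1 recipients a 1:1 mixture of CD45.1/CD45.2 control and CD45.2 mutant marrow. The gene-sufficient fraction is 1 − md, where m is mutant share and d is deletion efficiency. For our line it rises from 30% to 65%, supplying many more potential IL-4 producers. Prepare control-only chimeras alongside.
4. Leave at least eight weeks before infection so that the T cell compartment can rebuild.
5. Select live single CD4+ T cells and split them by origin, discarding surviving host cells. Include the factor stain, since escapers make the mutant donor look healthier.
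6. Record each donor's GATA3+ IL-4+ frequency. Add the GATA3-high to GATA3-low ratio and IL-4 positivity in each gate, which tell failed differentiation apart from reduced cytokine production.
7. Require a robust response from the control donor, judged against control-only chimeras. Everything else depends on this check. If it fails, rebuild with less mutant marrow.
8. Use a paired test, because donors within a mouse experience the same infection and cytokines. A mutant deficit beside responding controls is intrinsic. Two normal responses point to an environmental cause, while two poor responses settle nothing.
9. Do not overrule the result with normal polarization in culture, where supplied IL-4 may bypass the requirement.

Support for this procedure is narrow, and IL-4 shortage has not been directly demonstrated as the cause. Repeat step 1 for each new line. Escapers that respond normally or clearly outperform deleted cells remain useful controls.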